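A low count with tetramers, probes that bind T cell receptors, is easily read as a shortage of specific T cells. Yet in tumours after vaccination against a self antigen, a cytokine assay can find more. The impaired cells probably have too few or too weak receptors to hold the probe.

Similarly, after prolonged induction of cell killing in fly larvae, a stress reporter labels mainly survivors. Dying cells seem unresponsive, probably because advanced death depletes the reporter. A shorter induction, followed by recovery, shows that they respond too.

In both cases, the state being studied makes cells harder to see.

Exercise

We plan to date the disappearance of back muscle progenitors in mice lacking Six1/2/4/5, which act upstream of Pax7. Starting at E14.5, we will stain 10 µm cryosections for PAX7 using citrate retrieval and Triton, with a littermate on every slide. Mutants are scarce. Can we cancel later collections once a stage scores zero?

Solution

Not with this stain. PAX7, like the receptor or the reporter, is what makes a cell countable, and the deletion probably lowers its level per cell. Bright littermates show only that normal levels are detectable. You would score zero at E14.5, when a small population persists, and cancel the collections needed to follow its decline.

Rescheduling helps in flies, but the remedy here is an empirical change in processing. Before blocking, give sections 10 minutes in acetone at −20°C and 10 minutes of air-drying. Compare this, with and without citrate, against citrate alone on adjacent E14.5 mutant sections, including no-primary controls. Apply the best treatment to both genotypes, and keep collecting through E18.5, when you should expect the cells to be undetectable even with acetone.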